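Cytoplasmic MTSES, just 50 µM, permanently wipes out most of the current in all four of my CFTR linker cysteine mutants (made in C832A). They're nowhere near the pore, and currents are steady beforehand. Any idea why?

My best bet is that MTSES is hitting a native cysteine. C832A removes only one of CFTR's 18, and 50 µM cytoplasmic MTSES can strongly and irreversibly inhibit that background by itself. The target is uncertain, but C1344 in NBD2, a known site of inhibition by glutathionylation, is one candidate. Four mutants behaving alike points to something they share, and the lasting effect fits a disulfide bond.

This doesn't happen in every setup, so first apply the same 50 µM MTSES to C832A alone. After washout, give 10 mM DTT for a few minutes, then fresh PKA and ATP. If the background channel is inhibited too, stop using MTSES on it, since too little current remains for reliable normalization. To test negative charge, substitute aspartate or glutamate, or move your mutations into Cys-less CFTR after checking that it tolerates MTSES. Including V510A and growing cells at 27 °C for a day or two helps its poor maturation. If expression is too low, try replacing C1344 and the other cytoplasmic cysteines until the background stops responding.

If PKA is present during application, the next suspect is the kinase, which has a reactive cysteine near its active site. A steady current can reflect balanced phosphorylation and dephosphorylation, so inactivating PKA lets patch phosphatases shut the channels down. Recovery with fresh PKA without DTT would point here. The fix is to wash out PKA, establish a baseline in ATP, and then apply MTSES, correcting for rundown with mock applications.

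If C832A alone is unaffected, the inhibition probably comes from your engineered cysteines, which is plausible because linkers can couple ATP binding to opening. Compare positively charged MTSET and neutral MMTS. Run both on C832A too and count only effects that differ from it, since MTSET can lastingly double or triple its current. Inhibition specific to MTSES suggests a charge effect, whereas inhibition by all three suggests that the site tolerates little alteration. Patches with only a few channels will show whether open probability or unitary current has fallen.

For these comparisons, dilute MTSES immediately before use, keep MgATP identical in every line, and flush DTT out thoroughly because it consumes the reagent.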